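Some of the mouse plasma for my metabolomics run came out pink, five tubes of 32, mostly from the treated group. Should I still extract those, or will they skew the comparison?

Yes, extract and run them, but flag them, because they could skew the comparison. Pink almost always means hemolysis, and since it falls mostly in the treated group, red cell contents could pass for a treatment effect. You can exclude samples afterward, and light hemolysis leaves many metabolites usable.

1. Score all 32 tubes before extraction. Measure absorbance at 414 nm on a couple of microliters with a NanoDrop, since some normal-looking tubes will be affected too. Lipemia also raises the reading, so look for a distinct hemoglobin peak. Failing that, photograph and grade them against white paper.

2. Check the collection records. Difficult bleeds, hard suction through a fine needle and delayed spinning are the usual causes. If handling was the same, the treatment may be damaging red cells, which would be a finding worth checking with a blood count and reticulocytes. If the compound is colored, rule that out as well.

3. Extract everything identically and randomize the run order. Make the pooled QC from the clear samples.

4. Decide your exclusion cutoff before seeing results, then analyze with and without the five. Trust changes that keep a similar size and direction, bearing in mind that p-values will weaken with fewer mice. If dropping them leaves too few treated animals, use the hemolysis score as a covariate, although that can also absorb real treatment effects.

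5. Plot each hit against the hemolysis score within the treated group. Be especially wary of glutathione, ergothioneine, adenine nucleotides, hypoxanthine, glycolytic intermediates and sphingosine-1-phosphate. Released arginase can also lower arginine and raise ornithine.

If you have spare mouse blood, freeze and thaw some washed red cells and spike a dilution series into clear plasma. That shows exactly which features respond to hemolysis in your method. For the next collection, draw gently, remove the needle before emptying the syringe, and spin within 30 minutes at about 2,000 g for 10 minutes at 4 °C.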